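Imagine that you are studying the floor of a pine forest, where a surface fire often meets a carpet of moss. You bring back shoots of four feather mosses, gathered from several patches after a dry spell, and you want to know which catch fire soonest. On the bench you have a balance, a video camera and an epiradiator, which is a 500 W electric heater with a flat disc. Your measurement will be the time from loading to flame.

Where do you put the moss? The disc looks made for the purpose. But a very thin fuel has almost no interior to warm, and on contact it may be alight before your forceps are clear. All four mosses would score about zero. A faster camera would only give you a better film of your own hand. To see differences, you have to deliver the heat more slowly.

You therefore build a shelf of 2-mm wire mesh about a centimetre above the disc. Put a thermocouple at the empty shelf and aim for 370 to 400 °C, with air moving vertically at a steady 0.1 metres per second. Under those conditions, grass takes a few seconds to light. The evidence is narrow, and moss is not grass, so treat this as your first guess.

Next, cut 2-cm lengths and weigh out 0.2 g. Much less may not ignite, and much more makes the height of the heap matter.

Now try your two extremes. The finest, driest moss must sit there for many frames after you let go. If it does not, the shelf goes up. The thickest, dampest moss must produce a flame. If it merely smoulders, the shelf comes down. Once both behave, stop adjusting, and let the scatter in repeated practice runs tell you how many patches you need.

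Divide the material from each patch in two. Keep half sealed and burn it within 48 hours, and give the other half at least 48 hours at 70 °C. Water lost divided by dry mass is the moisture content, and fresh delay minus dry delay is its effect. Film at 25 frames per second and count from placement to first flame.

Last, plot the delays and make sure they are not crowded against the shortest time you can measure. Remember, too, that you have timed loose shoots. To learn how an intact carpet burns, you must burn one.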